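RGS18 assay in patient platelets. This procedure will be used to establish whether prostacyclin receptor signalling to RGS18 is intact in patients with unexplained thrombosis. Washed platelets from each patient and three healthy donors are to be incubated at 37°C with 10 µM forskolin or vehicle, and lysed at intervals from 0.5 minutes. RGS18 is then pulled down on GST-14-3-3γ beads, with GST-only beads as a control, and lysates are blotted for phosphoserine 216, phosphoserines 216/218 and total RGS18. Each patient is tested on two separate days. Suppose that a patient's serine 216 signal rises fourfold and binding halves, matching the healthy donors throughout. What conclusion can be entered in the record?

The decisive issue is where the stimulus enters the pathway. Prostacyclin acts through its IP receptor and Gs to activate adenylyl cyclase, raising cAMP and activating PKA. Forskolin activates the cyclase directly. At 10 µM it should drive RGS18 phosphorylation even in platelets with no functional IP receptor, so a patient with the very defect being sought could match the healthy donors on both days.

The other steps do not close this gap. Vehicle controls account for solvent effects, GST-only beads for nonspecific binding, and total RGS18 for abundance. Washing removes plasma and its short-lived prostacyclin, and any prostacyclin added during preparation is not a controlled receptor challenge. The fourfold rise and halved binding are credible, but both arise downstream of the receptor.

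The record can state: "Forskolin-induced RGS18 Ser216 phosphorylation and reduction in 14-3-3γ binding are comparable to healthy controls, indicating a responsive pathway from adenylyl cyclase to RGS18. Prostacyclin receptor function and its coupling through Gs were not assessed." Establishing intact receptor signalling requires repeating the assay with a concentration range of an IP agonist, such as iloprost or cicaprost, with forskolin retained as the downstream control.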